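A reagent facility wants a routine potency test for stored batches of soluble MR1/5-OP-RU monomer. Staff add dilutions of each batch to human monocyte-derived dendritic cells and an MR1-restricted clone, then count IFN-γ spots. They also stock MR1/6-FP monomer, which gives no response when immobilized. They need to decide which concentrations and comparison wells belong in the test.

Start from what produces a spot. Dendritic cells and T cells without reagent give a background, B. At dose d, agonist wells give A(d) = B + S(d), and 6-FP wells give C(d) = B + U(d), where S and U are the responses each preparation adds.

Crediting all of S to the ligand assumes that U is zero. Immobilized reagent cannot establish this, because it tests direct recognition and omits uptake by presenting cells. With dendritic cells, 6-FP tetramer can stimulate at high doses despite being silent on plastic. That evidence rests on one clone and has no known cause, so U must be measured for monomer too.

The procedure follows:

1. Titrate both monomers identically with dendritic cells present, from well below 0.1 pM to the highest intended dose.
2. Calculate U(d) = C(d) − B at each dose, watching for a late rise. Using C as background would conceal it.
3. Set the routine dose where U is indistinguishable from zero and S is clear but unsaturated.

In that range, the signal depends on the ligand and will fall if a batch loses potency.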